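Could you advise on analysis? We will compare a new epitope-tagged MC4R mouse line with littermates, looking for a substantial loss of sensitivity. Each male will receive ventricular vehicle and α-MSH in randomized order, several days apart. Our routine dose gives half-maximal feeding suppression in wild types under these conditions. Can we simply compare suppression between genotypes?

Judging a receptor from one dose can mislead when that dose saturates the response, since weakened and healthy systems then read alike. Heavy interferon stimulation similarly obscures a kinase's effect on protein recruitment to parasite vacuoles, possibly through an excess of target. With human MC4R, 200 pmol α-MSH conceals a deficit visible at 40 pmol.

Such concealment requires a response near its ceiling, and yours is halfway up. A substantial loss of potency there would clearly reduce suppression.

Go ahead with your routine dose. Normalize intake to baseline, calculate each mouse's difference between vehicle and α-MSH, and compare those differences directly between genotypes, reporting a confidence interval.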